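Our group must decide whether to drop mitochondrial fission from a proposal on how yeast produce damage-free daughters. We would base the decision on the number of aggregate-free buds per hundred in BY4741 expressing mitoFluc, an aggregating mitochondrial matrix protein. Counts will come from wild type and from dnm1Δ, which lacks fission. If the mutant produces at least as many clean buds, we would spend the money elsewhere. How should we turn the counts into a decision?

Let p be the fraction of all buds receiving any aggregate. Clean buds per hundred equal 100(1 − p), so a mutation's cost is 100[p(mutant) − p(wild type)].

That difference includes everything the mutation changes. In BY4741, dnm1Δ stops fission but also leaves mitoFluc aggregates mainly in mitochondrial nets, and its cost is negative. Removing the fusion gene FZO1 as well keeps mitochondria tubular, and the cost becomes positive. Both mutants lack fission, so the first number cannot justify dropping it.

Image mitochondrial shape first. If nets form, add dnm1Δ fzo1Δ and report both costs, assigning the second to the combined loss of fission and fusion.

A coauthor might ask, "How much can we trust the double mutant, and what if ours still makes nets?"

It avoids nets in this system, but cannot tell you whether nets hid a defect or deleting FZO1 caused one. If yours has nets, verify both deletions and rebuild it before using its counts. Keep the aim in the proposal, and rewrite it around fission and fusion together.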